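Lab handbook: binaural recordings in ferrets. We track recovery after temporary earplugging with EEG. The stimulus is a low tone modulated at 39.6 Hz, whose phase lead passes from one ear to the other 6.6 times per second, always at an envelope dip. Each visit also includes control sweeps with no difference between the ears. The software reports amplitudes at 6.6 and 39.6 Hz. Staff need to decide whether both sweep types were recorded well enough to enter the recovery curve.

Each change of side evokes a deflection, and repeating it generates harmonics. The sixth joins the envelope response at 39.6 Hz, so equally good sweeps can give unequal amplitudes. Human recordings suggest a small rise, despite suppression after isolated changes. The cause is unconfirmed, and ferrets may differ.

1. Start new cohorts at 79.2 Hz modulation, because weaker harmonics there make envelope amplitude a more dependable quality marker. Confirm in pilot animals that the sweep types agree.
2. Alternate test sweeps with controls carrying the same size of jump identically in both ears, to balance monaural disturbance.
3. Keep whole switching cycles in each epoch to prevent leakage, and average complex spectra before taking magnitudes to reduce noise.
4. In 39.6 Hz data, survey both conditions' harmonics. Test-sweep peaks at 33 and 46.2 Hz comparable to the 39.6 Hz mismatch point to possible overlap. Leave them unsubtracted, because their contribution depends on phase.
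5. Where overlap is possible, use controls for envelope encoding, and admit visits by artifact rejection rate and noise away from harmonics, which the overlap does not bias.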